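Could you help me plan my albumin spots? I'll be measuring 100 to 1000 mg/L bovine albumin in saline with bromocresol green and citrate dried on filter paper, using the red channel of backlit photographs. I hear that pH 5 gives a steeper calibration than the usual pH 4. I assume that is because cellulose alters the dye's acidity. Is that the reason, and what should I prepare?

Expect a slope two to three times steeper at pH 5, but the reason has not been established. The higher pH may simply put the dye closer to its colour transition, in which case cellulose need have no special role. You can use the gain without settling that question. Keep the buffer weak for your saline samples, since 50 mM citrate costs about a third of the slope and 100 mM makes the response non-linear. Prepare 2.5 mM bromocresol green in 10 mM citrate at pH 5, dry it on the paper, and photograph standards and unknowns together.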